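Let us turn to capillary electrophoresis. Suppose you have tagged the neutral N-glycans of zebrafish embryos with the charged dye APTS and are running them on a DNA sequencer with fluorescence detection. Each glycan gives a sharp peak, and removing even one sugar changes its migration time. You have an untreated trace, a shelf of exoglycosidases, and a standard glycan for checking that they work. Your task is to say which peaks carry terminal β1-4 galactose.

Most people would add bovine testis galactosidase, retry after α1-3,4 fucosidase, and call every stationary peak negative. But zebrafish antennae can end in galactose linked β1-4 to galactose. That cap resists the first enzyme and protects the fucose from the second, whatever instrument you use. Your ordinary standard will digest perfectly and reveal none of this. So mark stationary peaks as unresolved, check by mass spectrometry for surplus antenna hexose, and digest with a β1-4-specific enzyme proven on a known capped glycan. Say "absent" only once you have evidence that excludes the cap.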